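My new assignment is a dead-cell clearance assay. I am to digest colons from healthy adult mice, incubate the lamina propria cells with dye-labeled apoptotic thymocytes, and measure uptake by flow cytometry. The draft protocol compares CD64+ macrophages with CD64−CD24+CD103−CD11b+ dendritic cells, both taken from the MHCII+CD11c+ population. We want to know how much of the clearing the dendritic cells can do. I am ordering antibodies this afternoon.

Whose uptake would I be measuring? Around 30% of this colonic dendritic cell gate carries CD14, and that portion includes avidly phagocytic macrophages negative for CD64, F4/80, CD88 and CX3CR1. Their meals would be credited to dendritic cells. Yet it also includes true dendritic cells, so I cannot simply discard it.

I will order both CD14 and CD26 and cross them inside the gate. I will score uptake separately for CD14−CD26+ dendritic cells, CD14+CD26+ dendritic cells and CD14+CD26− macrophages. Since the evidence comes from one laboratory, I will also check each population's morphology.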